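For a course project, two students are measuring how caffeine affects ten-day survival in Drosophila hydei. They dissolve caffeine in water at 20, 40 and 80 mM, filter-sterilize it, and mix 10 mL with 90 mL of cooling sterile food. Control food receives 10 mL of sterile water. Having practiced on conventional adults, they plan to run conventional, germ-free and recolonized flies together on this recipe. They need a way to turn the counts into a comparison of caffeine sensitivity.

The fraction alive on day ten can be written as S = B × V × C, the product of baseline survival, a vehicle factor and a caffeine factor.

The vehicle factor causes trouble when a carrier harms one microbial group more than another. DMSO at 2.5% can do this by killing germ-free adults, which calls for starting near 0.25% and checking it in each group. Here the carrier is water, and every food receives the same volume. The zero-dose food is already free of organic solvent, so V = 1 and the recipe can stay as it is.

At zero dose, C = 1 and therefore S(0) = B. It follows that C(dose) = S(dose) / S(0).

The students should calculate this ratio at their final doses of 2, 4 and 8 mM, using each microbial group's own water control. They should keep the sexes separate and estimate uncertainty from replicate vials. Ratios that are reliably lower in germ-free flies indicate greater caffeine sensitivity without microbes, although they do not identify the mechanism.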